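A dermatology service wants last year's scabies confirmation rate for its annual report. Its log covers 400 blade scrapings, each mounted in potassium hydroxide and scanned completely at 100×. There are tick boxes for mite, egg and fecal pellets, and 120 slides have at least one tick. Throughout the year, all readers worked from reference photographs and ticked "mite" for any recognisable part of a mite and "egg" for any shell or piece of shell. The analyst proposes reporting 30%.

Begin with how material becomes a tick. A blade collects some mites whole and cuts others, while eggs arrive either complete or broken by hatching.

Among N slides, let A be the number showing an intact mite, a complete egg or piled pellets. Let B be the number whose only evidence is pieces of mite or shell. The proportion with microscopic evidence is then (A + B)/N.

Where readers treat pieces as debris, the log yields A/N and falls short by B/N, however completely they scan. That is when a form with three boxes misleads, and recovering B requires rereading with defined fragment categories.

In this service, however, every reader entered mite parts under "mite" and shell pieces under "egg". The B slides therefore already carry ticks, which gives A + B = 120. Positivity is 120/400 = 30%, and no rereading or adjustment is needed.

Report the analyst's figure along with the counting rule. As always, it describes what microscopy confirmed, since a scraping can miss an infestation altogether.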